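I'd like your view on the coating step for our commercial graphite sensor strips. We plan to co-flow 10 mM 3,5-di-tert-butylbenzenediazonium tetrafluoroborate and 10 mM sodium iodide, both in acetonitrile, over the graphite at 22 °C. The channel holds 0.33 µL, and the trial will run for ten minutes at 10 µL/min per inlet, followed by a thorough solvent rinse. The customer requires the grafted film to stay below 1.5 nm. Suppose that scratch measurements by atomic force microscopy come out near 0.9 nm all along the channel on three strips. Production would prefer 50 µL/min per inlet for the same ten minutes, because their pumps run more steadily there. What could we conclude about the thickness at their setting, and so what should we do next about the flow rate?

The main worry with a faster flow is that it delivers five times as much reagent. Aryl radicals usually attack rings that are already grafted, so a thin film in the trial could simply reflect limited supply. Your molecule, however, has two tert-butyl groups shielding the positions where further layers would attach. Growth should stop at about one layer, and 0.9 nm along the whole channel fits that picture.

Could the iodide get around this limit? It generates radicals in solution, but they meet the same shielded rings. It also yields iodine, triiodide and aryl iodide, which could adsorb on graphite, but these are soluble in acetonitrile, and your trial thickness would already include anything surviving the rinse. Nitrogen bubbles or sparingly soluble sodium tetrafluoroborate could disturb the flow, but concentrations are unchanged and faster flow should clear them more readily.

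The shorter residence time matters more. At a combined 20 µL/min it is 0.33/20 minutes, or about one second, and at 100 µL/min it is 0.33/100 minutes, or about 0.2 seconds. The surface still sees ten minutes of reagent, but the streams have less time to mix and react. That could leave a narrower or patchier coating, though it offers no obvious route to a thicker one.

If the trial comes out as you suppose, I would adopt 50 µL/min per inlet without an intermediate flow series. I expect about 0.9 nm wherever the layer is complete, and I am confident it will stay below 1.5 nm, although that is an inference from the chemistry. I am less sure of coverage, so as the one precaution, examine a first production strip by atomic force microscopy across the channel width, especially near the inlet.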